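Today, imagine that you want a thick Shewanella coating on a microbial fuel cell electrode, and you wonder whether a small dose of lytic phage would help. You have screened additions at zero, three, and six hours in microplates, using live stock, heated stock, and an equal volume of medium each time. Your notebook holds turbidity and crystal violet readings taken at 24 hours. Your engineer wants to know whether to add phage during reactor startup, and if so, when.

A phage stock that can no longer infect can still make bacteria lay down more biofilm. Your advice to the engineer depends on allowing for that.

Most of you would divide live by heated, since both came from one tube. But suppose that each raised biomass by half. Your ratio would be one, and you would discard a treatment that did just what you wanted. If the heated stock raised it further, you would conclude that live phage strips the coating. Nor can you call the heated effect a shared background. We don't know its cause, so we don't know that unheated stock has it.

So here is what you do. First, keep each independent experiment and each addition time separate. Subtract the blanks and average the wells, calling live P, heated H, and medium U.

Second, and this matters most, put medium in the denominator. The live effect is 100 × (P − U) / U.

Third, give heated stock a result of its own, 100 × (H − U) / U, and plot both effects against addition time.

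Fourth, look at H/U. That is the factor by which the tempting calculation would have divided your fold change. The evidence covers few phages and hosts, and laboratories don't all agree, so this is how you learn whether it matters for yours.

Fifth, consult the turbidity. More stain alongside fewer suspended cells is compatible with successful infection. If something surprises you, look under the microscope for dead cells and extracellular DNA.

Finally, choose the time with the largest reproducible gain over medium, and try it on an electrode. If no time gives a gain, the screen offers no reason to dose. Remember that you are recommending the whole preparation. To credit the particles themselves, you would need purified phage or phage-free lysate.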